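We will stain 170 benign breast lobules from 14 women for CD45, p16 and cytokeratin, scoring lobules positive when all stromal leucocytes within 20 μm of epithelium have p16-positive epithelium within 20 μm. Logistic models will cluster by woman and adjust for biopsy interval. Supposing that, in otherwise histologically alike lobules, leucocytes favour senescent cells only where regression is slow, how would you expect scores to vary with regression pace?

The straightforward expectation is that slowly regressing lobules will score positive more often. If their leucocytes gather near senescent, p16-positive epithelium, it is more likely that every leucocyte at the boundary will meet the distance rule. Faster regressing lobules should be positive only as often as chance placement allows.

An all-or-nothing score also depends on cell number and spacing. A lobule with two boundary leucocytes passes more easily than one with twenty, and tight packing or abundant p16 staining makes chance proximity more common. If fast regression came with fewer leucocytes or closer packing, that could mask or reverse the trend. However, this requires systematic histological differences between slow and fast lobules, and the comparison here is between lobules that are otherwise alike. Their chance rate of positivity is therefore shared, leaving leucocyte preference as the difference.

The expected direction holds: the odds of a positive score should rise as regression slows, although with only 14 women the clustered estimate may be imprecise.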